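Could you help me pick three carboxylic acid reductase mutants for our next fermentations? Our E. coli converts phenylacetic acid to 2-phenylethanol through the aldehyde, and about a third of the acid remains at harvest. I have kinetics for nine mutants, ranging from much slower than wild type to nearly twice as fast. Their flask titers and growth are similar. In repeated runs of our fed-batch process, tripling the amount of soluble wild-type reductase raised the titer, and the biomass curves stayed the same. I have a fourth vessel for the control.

Take your three fastest mutants. A slow reductase deserves a vessel when aldehyde might be forming faster than the cells can clear it. In that situation growth can suffer, and oxidation back to acid can make an overactive enzyme look inadequate. Similar flask titers would not exclude that.

Your expression result settles the question, though. More reductase gave more product with no loss of growth, at the flux of your actual process. The downstream step has capacity to spare, and you can read the leftover acid as a shortage of reductase activity.

1. Rank the mutants by v = kcat × S/(Km + S) over plausible intracellular acid concentrations S. Check kcat/Km too, in case S is low.
2. Choose the top three that grow and produce normally in flasks.
3. Run them beside wild type at your original expression level, where a doubling of activity falls within the range you have already covered.
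4. Track phenylethanol, acid, and biomass, then repeat the best run before adopting that mutant.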